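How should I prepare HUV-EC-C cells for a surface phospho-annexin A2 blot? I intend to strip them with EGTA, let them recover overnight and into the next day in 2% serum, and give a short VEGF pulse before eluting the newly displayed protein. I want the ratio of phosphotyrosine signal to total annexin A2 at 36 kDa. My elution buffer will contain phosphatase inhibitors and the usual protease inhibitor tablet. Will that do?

Protecting the sample at harvest is standard, but it comes too late for protein clipped during culture. Your ratio would describe only the molecules that escaped cutting. Adding a plasmin inhibitor to the medium is also insufficient, because two activities produce almost identical 33 kDa fragments. One responds to plasmin inhibitors and the other to chymostatin. The latter enzyme might come from the serum or from the cells.

Strip with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. Allow 24 hours of recovery in 2% serum containing both 30 µM chymostatin and 0.66 µM α2-antiplasmin, which leaves nearly all surface annexin A2 at 36 kDa. Pulse, elute, and measure total protein with a C-terminal antibody, using lysate prepared immediately afterwards as your size reference. A trim at the extreme N-terminus could escape this blot.

The pair also increases release and one fragment in the medium, so blot media with and without VEGF. Provided that release does not confound the comparison, calculate your ratios with both inhibitors in every dish.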